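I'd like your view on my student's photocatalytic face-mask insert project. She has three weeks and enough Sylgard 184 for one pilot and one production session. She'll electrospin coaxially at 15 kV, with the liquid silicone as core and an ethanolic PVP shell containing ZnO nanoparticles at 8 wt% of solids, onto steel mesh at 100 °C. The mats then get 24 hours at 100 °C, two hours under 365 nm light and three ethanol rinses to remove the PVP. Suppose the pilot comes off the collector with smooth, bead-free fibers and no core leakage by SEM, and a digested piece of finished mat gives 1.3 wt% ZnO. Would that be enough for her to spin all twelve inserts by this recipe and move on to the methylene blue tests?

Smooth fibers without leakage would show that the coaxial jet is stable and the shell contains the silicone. The digest would add that some zinc survives rinsing, and methylene blue would show whether it is active. A mask insert must also pass air, however, and nothing in that sequence measures it. A mat that had closed into a continuous sheet during finishing could pass every planned test, and she would find out with no silicone left.

That alone justifies an airflow measurement, although it does not show that failure is likely. Only experimental evidence, so far limited, indicates that fibers spun with ZnO in the shell generally merge into a nearly airtight film by the end of washing, while still degrading dye well. Why they merge has not been established. Fibers cured and washed before meeting the particles usually keep their airflow.

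Those two results would therefore not be enough. She should run the pilot with a particle-free shell, keep the same bake and three rinses, and then graft ZnO for two hours under 365 nm light, using 0.35 mg/mL in isopropanol and about 14 mg of ZnO per 100 mg of mat. The dried pilot should pass roughly 80 to 180 L/(m²·s) at 100 Pa before she commits to production by that route. Even particle-free mats vary considerably, so she should spin spares and take only breathable ones into the dye tests.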